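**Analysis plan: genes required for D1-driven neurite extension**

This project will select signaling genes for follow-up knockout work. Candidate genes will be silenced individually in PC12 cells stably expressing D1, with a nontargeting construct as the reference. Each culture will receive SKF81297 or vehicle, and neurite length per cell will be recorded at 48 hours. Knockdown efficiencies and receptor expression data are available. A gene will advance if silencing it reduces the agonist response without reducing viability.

**Eligible cultures.** These cells extend neurites without added agonist, even after selection, apparently because they release dopamine. Ordinary vehicle wells are therefore already stimulated. Subtraction cannot recover the lost response range, and a knockdown that alters dopamine release could be mistaken for one that alters receptor signaling.

We will analyze only cultures expanded and seeded under receptor blockade with 10 µM haloperidol. One day after seeding, they will be washed thoroughly and moved into 10 µM reserpine to deplete dopamine. Reserpine will remain until imaging, alongside either 10 µM SKF81297 or vehicle.

**Calculation.** For each construct, the response R equals length per cell with reserpine and agonist minus length per cell with reserpine and vehicle. Genes will be judged on R(knockdown) divided by R(nontargeting), across independent platings.

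**Qualification.** The doses derive from a single line, and the dopamine explanation is inferred from drug effects. A pilot must therefore show that reserpine and the D1 antagonist SCH-23390, separately at 10 µM, suppress spontaneous outgrowth, and that agonist restores it under reserpine.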